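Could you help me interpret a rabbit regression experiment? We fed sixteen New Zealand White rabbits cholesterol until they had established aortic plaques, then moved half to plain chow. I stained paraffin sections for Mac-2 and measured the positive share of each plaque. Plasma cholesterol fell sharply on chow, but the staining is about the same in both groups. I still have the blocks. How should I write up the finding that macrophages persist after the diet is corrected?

Your intervention changes how many macrophages carry your marker. Mac-2 is galectin-3, which only some plaque macrophages display, and cholesterol withdrawal raises that share. The chow group could have fewer macrophages and still stain equally, so go back to the blocks before claiming persistence.

1. Cut three to five sections per rabbit and measure total macrophage content with RAM11.
2. Co-stain for galectin-3 with a nuclear counterstain, or use adjacent sections, and count across each whole plaque.
3. For each rabbit, calculate f as double-positive cells divided by all RAM11-positive cells. Report this separately as phenotype.
4. Check that the chow-to-cholesterol RAM11 ratio roughly matches the Mac-2 ratio multiplied by f(cholesterol)/f(chow). Use your own fractions, and expect imperfect agreement because areas and counts differ.

If RAM11 is also unchanged, your interpretation has support. If it falls while f rises, the diet reduced macrophage content and Mac-2 concealed the loss. Until you know, write that Mac-2-positive area was similar and total macrophage content is undetermined.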